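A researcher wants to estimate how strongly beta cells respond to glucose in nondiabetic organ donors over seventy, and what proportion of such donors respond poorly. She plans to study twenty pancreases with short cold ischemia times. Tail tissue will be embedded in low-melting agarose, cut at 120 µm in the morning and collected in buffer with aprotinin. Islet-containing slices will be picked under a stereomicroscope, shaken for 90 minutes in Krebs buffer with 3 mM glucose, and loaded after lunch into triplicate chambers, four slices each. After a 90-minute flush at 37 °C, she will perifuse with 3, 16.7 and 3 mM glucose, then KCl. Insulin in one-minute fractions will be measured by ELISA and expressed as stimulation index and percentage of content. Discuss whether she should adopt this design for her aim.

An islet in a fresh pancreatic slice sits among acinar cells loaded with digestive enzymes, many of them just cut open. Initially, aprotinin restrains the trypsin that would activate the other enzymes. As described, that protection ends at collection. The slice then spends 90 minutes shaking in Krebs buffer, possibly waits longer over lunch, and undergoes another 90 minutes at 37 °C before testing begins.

Those enzymes are mostly inactive precursors, however, and washing carries them away. What washing cannot remove is stress within the beta cells. Will they respond normally only hours after cutting?

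Principles alone cannot say. Experimental testing of this preparation, still sparse, shows that glucose responses tend to be weak on the cutting day despite washout, and probably just after shipping too. They are stronger after a day of well-oxygenated culture, though submerged transwells risk hypoxia. Same-day testing suits questions about acute injury or comparisons with other same-day data. Here it risks making healthy donors look like poor responders, however short the ischemia.

She should perifuse after about 24 hours of recovery at 30 °C on coated, gas-permeable dishes. Each 35 mm dish should hold at most three slices in 1 mL of medium containing 5.5 mM glucose and protease inhibitors, renewed every 8–12 hours.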